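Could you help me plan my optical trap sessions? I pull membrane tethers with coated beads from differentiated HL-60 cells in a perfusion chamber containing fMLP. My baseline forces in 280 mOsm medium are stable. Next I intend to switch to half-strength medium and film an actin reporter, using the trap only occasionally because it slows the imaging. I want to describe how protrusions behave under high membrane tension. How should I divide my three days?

Spend the first day finding a medium that raises tether force, and film only after that. Stimulated HL-60 cells can compensate for half-strength medium, so your movies could show protrusions at essentially normal tension.

1. Prepare 140, 105 and 70 mOsm media by adding one, five-thirds and three volumes of water to one volume of medium. Match fMLP throughout.
2. Record static force on each cell before perfusion and about five minutes afterward. Pull fresh, single tethers and use only those held for 15 seconds or less, since actin invades older ones.
3. Obtain apparent tension from force F as F²/(8π²B), taking bending rigidity B as 2.7 × 10⁻¹⁹ J.
4. Film at the weakest dilution giving a consistent paired increase. You may need 70 mOsm, where polarity should collapse. Intact fronts suggest continued buffering.

Reserve time to confirm the actin response by 40% radial stretch against a pre-stretched control, because dilution affects more than tension. The effective dose is poorly defined and findings differ among labs, so let your own trap readings decide.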